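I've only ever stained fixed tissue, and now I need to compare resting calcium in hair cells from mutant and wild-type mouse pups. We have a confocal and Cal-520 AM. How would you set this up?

I'd image littermates side by side and calibrate each preparation with ionomycin. Cal-520 brightness reflects loading as well as calcium, so raw intensity alone can't tell you whether the genotypes differ.

Assuming cochlea, pick one age around P3 to P5 and one cochlear position. Dissect in cold HEPES-buffered HBSS with 1.3 mM calcium and glucose at pH 7.4, and secure the tissue bundles up under a pin or fiber in a glass-bottom dish. Start with 5 to 10 µM Cal-520 AM and 0.04% Pluronic F-127 for 45 to 60 minutes at room temperature in the dark, then wash and rest for 20 to 30 minutes. Practice on wild types first, because dissection damage raises calcium, and keep these tools and dishes away from fixative.

Use 488 nm excitation, collect at about 500 to 550 nm, and choose a 40x or 60x water objective, dipping if the microscope is upright. Keep the laser low, open the pinhole to about 2 Airy units, and hold settings and temperature constant. Leave plenty of headroom for the ionomycin signal. Record two minutes of baseline, avoiding cut edges and swollen cells. Supporting cells load too and produce spontaneous waves at this age, so draw ROIs inside hair cells and measure between events.

Choose your imaging depth with care, since organelles beneath the cuticular plate may trap AM dyes and mask a cytosolic difference. It's uncertain whether Cal-520 does this in mouse, so take z-stacks through a few cells of each genotype. If you see bright apical puncta, measure below them, in the lower half of the cell body, using the same rule for both genotypes.

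Finish with 5 to 10 µM ionomycin in calcium-containing saline and take the peak as Fmax. Background-subtracted F/Fmax gives you a relative measure corrected for loading. For approximate concentrations, first obtain Fmin with ionomycin in calcium-free saline plus 5 mM EGTA, then calculate Kd × (F − Fmin)/(Fmax − F), using a Kd of about 320 nM.

Analyze blind, keep inner and outer hair cells separate, and treat each pup as one n. Start with about six per genotype from at least three litters. If ionomycin responses are erratic, co-load Fura Red for a ratio on your confocal. For a small expected difference, Fura-2 on a borrowed widefield rig with 340/380 nm excitation is the better choice.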